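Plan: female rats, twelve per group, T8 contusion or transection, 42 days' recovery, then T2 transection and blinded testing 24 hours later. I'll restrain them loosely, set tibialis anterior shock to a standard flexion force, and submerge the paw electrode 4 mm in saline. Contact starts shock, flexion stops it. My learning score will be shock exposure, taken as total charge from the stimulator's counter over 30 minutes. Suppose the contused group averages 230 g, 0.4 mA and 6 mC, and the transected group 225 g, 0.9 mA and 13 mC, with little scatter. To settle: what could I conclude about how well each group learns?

Total charge is current multiplied by the time that current flows. Only the time reflects how well a rat keeps its paw out of the saline, because I set the current myself during calibration. That wouldn't matter if the groups needed similar currents, but here the transected rats get 2.25 times as much, so I have to divide it out.

For the contused group, 6 mC at 0.4 mA is 15 seconds of current. For the transected group, 13 mC at 0.9 mA is about 14.4 seconds. With little scatter, these ratios of means should be close to the individual values. The apparent twofold advantage of the contused rats is therefore accounted for by the stimulator setting. Matching flexion force is still sensible, since it equalises the starting response, but it makes charge unsuitable as a score.

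I'll log electrode contacts instead and calculate time in solution, response number and mean flexion duration in one-minute bins. Learning should appear as progressively longer flexions, whereas a rat making many brief reflex withdrawals could reach the same total shock time without learning. Yoked rats, given the same shocks regardless of leg position, would show whether any improvement depends on the contingency.

I could not conclude that the contused rats learn better. Both groups spend essentially the same time being shocked, and these totals alone don't establish how much either has learned.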